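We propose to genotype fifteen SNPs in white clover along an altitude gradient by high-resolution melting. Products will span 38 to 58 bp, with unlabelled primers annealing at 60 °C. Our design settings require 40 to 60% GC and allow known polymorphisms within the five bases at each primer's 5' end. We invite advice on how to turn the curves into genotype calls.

These settings let two templates in one reaction differ where copying begins. A template that is recovered inefficiently can look absent although it is plentiful. Genome analysts meet this when real duplications lack short-read support, probably because their junctions sequence badly.

Here the disadvantaged template would be the chromosome carrying a permitted polymorphism. Its target allele would be undercounted, and if the polymorphism is commoner uphill, the error could imitate a cline.

Although a primer mismatched at its 5' end still extends, the heterozygote's curve can slide toward the homozygote of the perfectly matched allele, probably through weaker annealing to the other chromosome. Not every assay will suffer, but I would exclude variants along both entire primers. Define calling groups on two dozen plants spanning the gradient, expecting one heterozygote shape and at most two homozygote curves. Repeat samples with any further shape, and withhold their calls if it persists. Sequence roughly 500 bp from each group with outside primers, and replace assays whose primer sites prove variable.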